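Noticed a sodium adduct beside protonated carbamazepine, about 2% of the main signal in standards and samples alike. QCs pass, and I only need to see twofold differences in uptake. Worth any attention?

No, that's normal. Carbamazepine readily picks up sodium from glassware and solvents in electrospray. At about 2% in both standards and samples, the adduct is accounted for by your calibration and is far too small to affect a twofold difference.

Keep quantifying the protonated ion and carry on. I'd only look again if the adduct fraction rose substantially, say with a saltier uptake buffer, or the QCs began to drift.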